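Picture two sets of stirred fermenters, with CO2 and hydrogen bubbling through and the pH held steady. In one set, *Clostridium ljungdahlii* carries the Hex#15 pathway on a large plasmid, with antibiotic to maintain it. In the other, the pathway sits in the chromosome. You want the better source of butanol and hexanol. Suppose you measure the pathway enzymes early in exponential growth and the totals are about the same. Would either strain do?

It is tempting to say yes, but you have looked before the strains part company. Call both early totals one. By stationary phase, expect the integrated strain to reach about one and a half, and the plasmid strain to slip below two thirds, despite selection. The gap can approach threefold. We don't know why expression falls.

That late gap is probably why the integrated strain makes more alcohol, although the burden of a plasmid could depress enzyme and product separately.

Now notice who got the antibiotic. Dose only the plasmid strain and you should expect a titer difference above tenfold. Dose both and it is roughly five- to eightfold.

So here is what you do. Find each strain's plateau in a pilot. Grow triplicates side by side with the same gas, the same pH regime and, provided both are resistant, the same antibiotic. Take cells in early exponential phase and again as each strain enters stationary phase, and quantify the enzymes against peptide standards. Then wait for production to level off, and pick your strain by its final titer.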